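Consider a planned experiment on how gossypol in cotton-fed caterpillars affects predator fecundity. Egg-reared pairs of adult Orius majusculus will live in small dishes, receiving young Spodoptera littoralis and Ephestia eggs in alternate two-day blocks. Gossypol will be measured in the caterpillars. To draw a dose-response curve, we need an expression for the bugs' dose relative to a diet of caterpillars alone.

One would first write one half. But dose arrives through prey, and total removal equals prey periods multiplied by removal per period. Alternation halves the first factor and cuts the second to about a third.

Hence relative removal is 0.5 × A/P, where A and P are caterpillars removed per living bug per prey period under alternating and exclusive feeding, corrected for predator-free losses. Expect about 15%, though equating this with dose remains an untested step.

Count A and P at equal prey surplus, include an eggs-then-nothing control, and anchor the curve on exclusive feeding as the worst case.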